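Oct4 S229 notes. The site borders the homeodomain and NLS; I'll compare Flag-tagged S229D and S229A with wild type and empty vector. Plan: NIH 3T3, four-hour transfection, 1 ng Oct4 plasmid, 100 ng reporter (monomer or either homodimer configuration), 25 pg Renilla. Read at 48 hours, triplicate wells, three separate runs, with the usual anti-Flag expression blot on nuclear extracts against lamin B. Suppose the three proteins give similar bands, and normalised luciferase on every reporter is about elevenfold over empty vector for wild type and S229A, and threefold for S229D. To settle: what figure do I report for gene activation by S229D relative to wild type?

Because the site borders the NLS, the first thing to consider is whether S229D gives less signal simply because less of it is in the nucleus. Poor import or instability would have to cut nuclear protein severalfold to explain this gap. The blot is on nuclear extracts and shows similar bands against lamin B, so a loss of that size is not there, and no correction for protein level is needed. Renilla already accounts for differences in transfection between wells.

The remaining choice is how to express the ratio. Total reporter output for S229D is 3/11, or about 27% of wild type. However, empty vector gives a value of 1 with no Oct4 at all, so a completely inactive protein would still score 9% on that scale. The activation attributable to Oct4 is the increase above that baseline, which is (3 − 1)/(11 − 1), or 20%.

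For each reporter, average the triplicate wells, calculate this ratio within each run, and give the mean and spread of the three runs, with n = 3. Show the fold values alongside it so that the calculation is clear.

S229A matches wild type, so the serine itself is not needed for activation in this assay. The loss comes with the aspartate substitution, as would be expected if negative charge at this position is inhibitory. It is the same on the monomer and both homodimer reporters, so there is no sign that one configuration is selectively affected.

Report that S229D retains about 20% of wild-type activation above the empty-vector baseline on all three reporters (threefold versus elevenfold), at comparable nuclear protein levels.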